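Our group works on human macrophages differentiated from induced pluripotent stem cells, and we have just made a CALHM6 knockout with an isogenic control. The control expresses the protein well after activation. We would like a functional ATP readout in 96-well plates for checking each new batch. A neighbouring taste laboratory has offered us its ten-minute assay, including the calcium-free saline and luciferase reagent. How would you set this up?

Accept the luciferase, but keep your cells in culture medium with normal calcium and magnesium. Quick calcium withdrawal suits the taste channel CALHM1. It produces no measurable ATP signal from well-expressed CALHM6, probably because that protein is held internally until recruited, so good batches could look like knockouts.

Start with about 50,000 resting cells per well for both lines. Supply 1 mM ARL 67156 to every well to slow ATP degradation, and simultaneously stimulate half with 50 µg/ml poly(I:C) plus 100 ng/ml LPS. Allow three uninterrupted hours at 37°C, then measure supernatant ATP against nanomolar standards in matching medium. Your readout is the stimulated increase in the control line minus that in the knockout. Use LDH to check for leakage from damaged cells, and an ATP spike to check recovery.

This recipe has only modest support in mouse macrophages, and your human cells may respond differently. Before judging batches with it, follow both CALHM6 protein and ATP over several hours and confirm that the two lines separate reproducibly.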